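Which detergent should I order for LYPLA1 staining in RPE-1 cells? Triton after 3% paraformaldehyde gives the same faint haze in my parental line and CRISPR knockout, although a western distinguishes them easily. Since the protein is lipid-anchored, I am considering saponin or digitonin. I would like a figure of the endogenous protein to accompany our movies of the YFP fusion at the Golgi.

Replace the permeabilization step with 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, followed by 5 minutes at 95°C. Once the coverslips cool, rinse at least three times in PBS before blocking. Your epitope is probably buried, and milder detergents are unlikely to uncover it. Endogenous LYPLA1 revealed this way is chiefly mitochondrial, while Golgi localization seems to be an effect of fluorescent tagging. Not every lab gets the same outcome, so confirm that your identically treated knockout lacks the signal.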